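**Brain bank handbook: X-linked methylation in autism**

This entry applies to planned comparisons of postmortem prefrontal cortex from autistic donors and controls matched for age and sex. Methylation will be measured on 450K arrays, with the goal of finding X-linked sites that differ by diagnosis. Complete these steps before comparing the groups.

1. **Note your polymorphic-probe list's SNP reference.** Lists differ widely in X coverage, and database age is the leading suspect.
2. **Link the list to the manifest and count X entries.** Overall totals conceal gaps, and Chen 2013 flags no polymorphic X probes.
3. **Keep a recent list flagging about 150–180.** That is the expected range at minor allele frequencies above 1%.
4. **Update an old list, or one with a few dozen X entries or fewer.** Missed variants can mimic methylation differences, so add Zhou 2017 and count again.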